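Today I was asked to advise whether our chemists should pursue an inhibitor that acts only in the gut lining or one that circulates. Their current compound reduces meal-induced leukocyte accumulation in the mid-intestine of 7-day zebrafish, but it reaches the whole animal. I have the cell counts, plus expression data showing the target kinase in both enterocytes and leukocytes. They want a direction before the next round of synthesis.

At this age, pinocytic mid-intestinal enterocytes take up ordinary morpholino from the water, while macrophages and neutrophils show no evident uptake. Enough escapes endosomal trapping to lower expression partially, with no carrier or gavage. That lets me ask what the chemistry decision hinges on: is reducing the epithelial kinase sufficient? Egg injection would affect both cell types and fade too early anyway.

I'll soak day-6 larvae in 20 µM translation blocker or matched control, feed them 24 hours later, and leave the oligo in until I count leukocytes at that segment. A stable kinase would need roughly two days of soaking.

There is little precedent to lean on, so I'll confirm by flow cytometry that tagged oligo enters cytokeratin-positive cells and spares the leukocytes, and I'll measure kinase protein in the uptake region. I also need an independent oligo, dose dependence, and a fluorescent microsphere check on feeding and transit.

If accumulation falls, I'll back the gut-restricted compound. If it doesn't, residual kinase could explain that, and I'll request a tissue-specific knockout before recommending systemic exposure.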